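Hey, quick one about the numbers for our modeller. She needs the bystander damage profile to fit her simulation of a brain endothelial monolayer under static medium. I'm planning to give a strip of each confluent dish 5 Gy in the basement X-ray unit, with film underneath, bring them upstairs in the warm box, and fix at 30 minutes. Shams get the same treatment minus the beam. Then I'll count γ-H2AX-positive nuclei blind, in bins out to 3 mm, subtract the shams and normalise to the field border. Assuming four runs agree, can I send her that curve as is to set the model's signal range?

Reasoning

The curve has to represent how far a signal travels under static medium, so I'm asking what else could set its width. Scatter and penumbra could damage cells outside the strip, but the film will show where that matters. Handling stress and background γ-H2AX are covered by the shams, and blind counting deals with scoring bias. Thirty minutes is early, but usable if she simulates the same interval.

Then there is the trip upstairs. The irradiated cells can begin releasing signals promptly, and carrying a dish sloshes its medium. How does that compare with diffusion? A small molecule diffuses roughly one to two millimetres in half an hour, and a cytokine-sized protein about half a millimetre. Sloshing can move fluid across the whole 3 mm window in seconds. Any soluble contribution could therefore be spread outward or diluted away near the border, changing the apparent range in either direction.

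Would the controls catch this? The shams make the same journey but have no irradiated strip releasing signal, so subtraction cannot undo the mixing. Normalising to the border only rescales the distorted shape, and four runs carried along the same route could agree very well. Gap junction transmission in a confluent endothelium would be less affected, but nothing here establishes that it dominates.

I'm confident that carrying will move the medium, though unsure how much the damage profile will change. Since range is the very parameter being fitted, I wouldn't send that curve as is. I'd leave the dishes, including shams, warm and undisturbed at the irradiation position for the full 30 minutes, fix them there, and send her that profile with the film dose alongside.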